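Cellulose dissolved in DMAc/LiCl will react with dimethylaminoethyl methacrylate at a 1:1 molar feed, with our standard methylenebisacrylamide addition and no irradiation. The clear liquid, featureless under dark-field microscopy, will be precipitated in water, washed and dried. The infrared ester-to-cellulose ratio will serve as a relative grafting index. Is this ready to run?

One signal stands for one component here, which inflates the result if something else in the sample shares it. At richer feeds, crosslinked particles of about 30 µm can dominate the ester band, and must be removed before precipitation by fivefold dilution with DMAc/LiCl, spinning and filtering.

That error requires particles. They are not expected in an unirradiated 1:1 mixture, and anything so coarse would show in dark field. The separation would have nothing to collect, so proceed as drafted.

1. Precipitate in excess deionized water.
2. Soak for about five days, changing the water every two days.
3. Vacuum-dry to constant mass.
4. Report the 1724/897 cm⁻¹ band ratio as your index.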